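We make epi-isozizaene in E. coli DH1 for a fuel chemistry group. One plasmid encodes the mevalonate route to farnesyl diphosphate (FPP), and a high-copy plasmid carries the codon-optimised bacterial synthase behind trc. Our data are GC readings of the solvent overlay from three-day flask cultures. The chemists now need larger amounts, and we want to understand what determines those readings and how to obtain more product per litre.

Product in the overlay is the accumulated output of the final reaction. In a simple model, that reaction runs at v = kcat × E × F / (Km + F), where E is active synthase and F is FPP concentration.

Call the supply rate S(F). It falls as F rises, because FPP inhibits mevalonate kinase. Ignoring other sinks, FPP settles where S(F) = v. When E is small, F climbs until supply is throttled to match a rate no greater than kcat × E. Pushing the upstream pathway cannot lift that ceiling. Raising E lifts it and probably eases the feedback too. Optimised codons and a strong ribosome-binding site do not guarantee sufficient E under trc, which leads to this procedure.

1. Place the synthase alone under T7 on a higher-copy ColE1-type plasmid, and use DH1(DE3) to supply T7 RNA polymerase.
2. Keep FPP supply moderate, using lacUV5 on p15A.
3. Make a trc control with the same host and upstream plasmid. Compare the two at several IPTG levels before adjusting the medium. IPTG changes both S and E, so it cannot tune them separately.
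4. Sample at 24, 48 and 72 hours. Titre equals overlay concentration × overlay volume / aqueous volume, corrected for evaporation.
5. Measure soluble synthase and FPP if possible. Higher E, lower F and higher titre together indicate that synthase was limiting. Persistently high F suggests misfolding or slow catalysis, while low F without improvement suggests poor supply or burden.
6. For preparation, a workable start is 500 mL of Terrific Broth with 4% glycerol in a 2 L flask, with 100 mL of nonane, held at 30°C for 72 hours after induction.
7. Dry the overlay, evaporate it under reduced pressure and purify on silica with hexanes. Nonane comes off more easily than dodecane.

Expect roughly triple the titre for this enzyme. The mechanism is unproven, and other synthases may gain little, so repeat step 3 for each.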